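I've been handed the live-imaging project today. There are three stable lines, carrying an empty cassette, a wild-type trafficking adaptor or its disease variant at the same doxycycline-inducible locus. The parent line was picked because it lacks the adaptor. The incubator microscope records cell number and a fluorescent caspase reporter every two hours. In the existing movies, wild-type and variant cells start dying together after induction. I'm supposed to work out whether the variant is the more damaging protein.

I could simply fit the death curves, but it bothers me that the normal protein kills. Lacking the adaptor doesn't mean lacking its activity. If a paralog already does that work, induction might push the total too high, and the curves could overlap even though the variant kills for a different reason. Finer timing need not separate them.

First, I'll list paralogs that share the adaptor's function or bind it, and measure them in the parent line and, if available, the affected cell type. If none is appreciably expressed, I'll skip knockdown.

Second, assuming one is abundant, I'll give all three lines either control or paralog siRNA. These six conditions matter more than any imaging setting. The depleted empty-cassette cells will have neither protein, so I need a dose they tolerate. I'll start around 7.5 nM.

Third, I'll allow at least 24 hours for depletion, add doxycycline to everything, and record. I'll blot parallel wells at the endpoint to check that the paralog stayed down and the two adaptors are equally expressed.

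Fourth, at a time chosen beforehand, I'll divide live-cell count and caspase signal per cell by the empty-cassette values for the same siRNA. Across independent runs, I'll test the construct-by-siRNA interaction, which asks whether depletion changes the gap between variant and wild type. Then I'll repeat with another siRNA.

If wild type settles to baseline and the variant keeps killing, I have support for a toxic gain of function. A dead adaptor should track the empty cassette. If both keep killing, I'll recheck depletion and titrate doxycycline before concluding anything.

The precedent for this is slim, and excess activity is only a plausible mechanism. Altered binding to the paralog could contribute, and I don't know whether weaker induction alone would do as well. My last step is therefore to compare patient cells with corrected controls and see whether lowering the variant rescues them.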